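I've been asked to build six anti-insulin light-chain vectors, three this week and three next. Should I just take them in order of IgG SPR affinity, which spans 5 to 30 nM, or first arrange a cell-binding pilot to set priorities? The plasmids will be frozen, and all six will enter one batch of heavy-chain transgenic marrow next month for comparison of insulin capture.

Batch effects needn't concern me, because every construct goes into the same marrow preparation. I would, though, be ordering candidates by their behavior in a form we won't be using, and such orders can prove wrong. Soluble anti-insulin antibodies sometimes rank differently as B cell receptors, for no established reason.

That could well happen among these six. But it only costs anything if the ranking excludes a clone or substitutes for a measurement on cells. Mine determines which plasmids spend an extra week in the freezer. Even a complete reversal would leave next month's comparison unchanged.

A pilot would buy nothing. I'll follow the SPR list, building the top three this week and the rest next week.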